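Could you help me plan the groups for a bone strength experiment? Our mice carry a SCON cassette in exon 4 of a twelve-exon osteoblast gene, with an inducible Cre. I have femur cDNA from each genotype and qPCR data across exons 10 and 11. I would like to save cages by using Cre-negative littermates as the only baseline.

Your assay sits far from the insertion, so it also counts defective messages. The cassette's donor can splice straight to exon 5, dropping the rest of exon 4 from some transcripts before Cre and, at affected loci, essentially all afterwards. Your baseline mice could therefore be partly impaired.

Alleles differ and the frequency is unknown, so check yours by qPCR across the junction of that portion with exon 5, relative to wild type. Keep a wild-type group. Also confirm that losing the portion shifts the frame, and otherwise choose another insertion site.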